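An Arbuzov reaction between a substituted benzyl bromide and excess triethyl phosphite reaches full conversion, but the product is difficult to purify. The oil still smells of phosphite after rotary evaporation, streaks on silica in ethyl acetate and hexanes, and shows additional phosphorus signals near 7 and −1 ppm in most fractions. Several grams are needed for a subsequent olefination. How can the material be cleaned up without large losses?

Distil off the impurities under high vacuum. The signals near 7 and −1 ppm are almost certainly diethyl phosphite and triethyl phosphate, from hydrolysis and oxidation of the excess reagent. Both survive rotary evaporation but are much more volatile than the product.

Stir the pooled material at 0.1 to 0.5 mbar with a good cold trap, warming gradually to 70 to 90 °C for two to three hours, or use a Kugelrohr. Keep the distillate until phosphorus NMR confirms that the product (around 26 ppm) stayed behind. Any remaining triethyl phosphite appears near 139 ppm.

If that is insufficient:

- For persistent diethyl phosphite, wash an ether solution briefly with cold 1 M sodium hydroxide, substituents permitting, then water and brine. Repeated water washes also remove triethyl phosphate.
- For colour or baseline material, use a short silica plug with 1 to 3% methanol in dichloromethane. Check fractions by NMR, since these phosphorus impurities are invisible under UV.

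Dry the product thoroughly before the olefination. A few percent of triethyl phosphate is usually harmless, but diethyl phosphite must go because it consumes base and adds to aldehydes. Next time, use 1.1 to 1.2 equivalents of fresh phosphite under nitrogen and let the ethyl bromide distil out.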